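Staining RNA in whole mouse embryos is meant to show when genes switch on. In dense facial tissue it can miss weak expression that fresh-frozen sections reveal, even with extra probe, possibly because the probe penetrates poorly. Any negative obtained from outside a barrier may reflect failed entry.

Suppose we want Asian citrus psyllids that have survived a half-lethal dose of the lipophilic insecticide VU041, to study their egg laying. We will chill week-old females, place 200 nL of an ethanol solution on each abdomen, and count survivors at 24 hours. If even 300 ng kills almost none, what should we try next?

Here too, something applied to a surface must act beneath it, and an agent that never arrives leaves its target looking unresponsive.

| Part | Embryo | Psyllid |
|---|---|---|
| Agent | Probe | VU041 |
| Suspected barrier | Dense tissue | Waxy cuticle |
| False reading | Gene is off | Dose is too low |
| Tempting response | More probe | More compound |

We need living females, so nothing like sectioning will serve. The remedy is known from psyllids themselves: fully dissolved VU041 can appear inactive without a trace of surfactant, which probably aids spreading and uptake.

Before raising the dose or changing solvent, dilute 1% Tween-80 a hundredfold in ethanol. Use this 0.01% vehicle for every dose and control, and run threefold steps down from 300 ng. Expect the half-lethal dose to fall in the tens of nanograms, and take the egg-laying dose from that curve.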